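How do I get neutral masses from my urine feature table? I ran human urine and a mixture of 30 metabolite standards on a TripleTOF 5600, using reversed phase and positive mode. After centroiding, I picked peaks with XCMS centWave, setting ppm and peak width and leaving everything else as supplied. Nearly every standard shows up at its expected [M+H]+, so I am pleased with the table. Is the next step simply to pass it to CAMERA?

A mass list made from that table could omit many compounds that you have plainly detected, perhaps half. CAMERA needs at least two related ions per compound. The default `prefilter = c(3, 100)` rejects traces without three scans of intensity 100 or more, and on centroided TripleTOF data that often spares [M+H]+ while removing most adducts and fragments. Lowering `snthresh` cannot help, because it acts later.

First list your standards' co-eluting adducts and fragments from the raw spectra, including weak and early compounds. Then pick again, adjusting the peak width to your column:

`CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`

Expect a slower run and perhaps two to three times as many features. Tighten the prefilter and `snthresh` only while the listed companions survive. Group with `groupFWHM`, and annotate both with and without `groupCorr`, since strict shape matching can separate true adducts.

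The evidence for this is narrow, so count correct masses with the prefilter on and off in your own mixture.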